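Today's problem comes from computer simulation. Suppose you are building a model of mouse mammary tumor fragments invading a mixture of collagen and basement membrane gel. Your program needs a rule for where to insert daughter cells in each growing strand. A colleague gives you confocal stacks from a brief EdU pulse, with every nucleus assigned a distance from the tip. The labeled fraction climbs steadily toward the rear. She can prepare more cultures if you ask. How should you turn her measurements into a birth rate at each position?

You will be tempted to make births proportional to EdU. That assumes a cell divides where it replicated. But neighbors swap places, and G2 cells tend to gain ground. Your rule could put the fewest births exactly where the most occur. Asking for two-color FUCCI won't rescue you, since S and G2 share one color, and G0 and G1 share the other.

So ask first for four stains, scored by rank: EdU for synthesis, phospho-histone H3 for mitosis, Ki-67 for cycling, and cyclin B1, which identifies G2 when it is cytoplasmic and phospho-histone H3 is absent.

Second, work out G2/S and M/Ki-67. If nobody moves and phase durations are uniform, you get horizontal lines. If they rise at the front, suspect drift, even when resting leaders keep the raw numbers low. Your provisional birth rule comes from the raw mitotic fraction.

Third, request pulses ranging from 15 to 120 minutes, with no chase. A G2 cell carrying label entered G2 during the pulse, and one without label is older. Drift leaves the youngest near the S cells and carries the older ones forward. Remember that some apparently young cells are really in late S.

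Fourth, get movies. Count divisions per cell-hour by position, because a lingering mitosis inflates fixed counts. Line up around a hundred tracks at division, look backward, and average signed velocity against the moving tip. You are looking for an advance during G2 alone.

Fifth, give each phase fraction its own equation: ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit. Here x runs backward from the tip, so G2 gets an added negative velocity. Tracks provide diffusivity D and velocity V, phase durations provide transition rates, and mitosis returns two cells. Fit local cycle entry to the EdU curve, then test the predicted mitoses against real ones.

Not every lab sees this pattern, so make that test before trusting your simulation.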